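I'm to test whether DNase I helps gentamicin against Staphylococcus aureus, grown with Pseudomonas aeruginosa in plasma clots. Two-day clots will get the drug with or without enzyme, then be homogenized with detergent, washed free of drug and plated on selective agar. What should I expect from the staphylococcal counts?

Antibiotic carryover is the obvious worry, but the wash deals with that. I'm less easy about counting objects that could each contain several individuals. Anything that stays joined registers once, so the total depends on how well things come apart. In single-cell sequencing, an apparent hybrid cell is often probably two neighbours that never separated.

My equivalent is a staphylococcal clump, which can survive homogenization and makes one colony. DNase can split clumps, probably giving more colonies per survivor. I could therefore see level or higher counts despite better killing, and reject a useful enzyme.

Such counts can't show a lack of benefit until I've separated dispersal from death. I'll add vehicle and enzyme-only arms, where a rise with enzyme would suggest dispersal, and inspect every arm's homogenate under the microscope. If clumping differs, I'll gently sonicate half of each washed sample until counts plateau, check that a dispersed culture tolerates this, and compare arms once particle sizes match.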